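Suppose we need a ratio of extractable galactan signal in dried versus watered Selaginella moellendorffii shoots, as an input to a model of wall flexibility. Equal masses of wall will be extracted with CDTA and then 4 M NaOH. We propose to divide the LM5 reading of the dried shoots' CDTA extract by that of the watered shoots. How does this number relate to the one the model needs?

Sequential extraction divides galactan among two extracts and a residue. Let C and N be the unsaturated CDTA and NaOH signals per starting mass. Define the extractable signal as T = C + N, and let f = C/T. Since C = fT,

C(dried)/C(watered) = [T(dried)/T(watered)] × [f(dried)/f(watered)].

The proposed ratio is correct only if f stays constant. In this spikemoss, N can dominate, making f small, so a slight shift between extracts could distort the ratio badly. Probe both extracts with LM5 and give the model T(dried)/T(watered), as an index that excludes the residue.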